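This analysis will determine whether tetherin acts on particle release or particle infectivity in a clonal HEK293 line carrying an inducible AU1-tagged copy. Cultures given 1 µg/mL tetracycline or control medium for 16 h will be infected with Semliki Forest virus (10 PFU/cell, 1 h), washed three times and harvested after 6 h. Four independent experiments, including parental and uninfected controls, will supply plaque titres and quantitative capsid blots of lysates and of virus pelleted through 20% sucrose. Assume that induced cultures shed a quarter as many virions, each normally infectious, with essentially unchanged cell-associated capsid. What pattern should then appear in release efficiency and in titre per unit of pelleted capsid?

Your two ratios separate the possibilities provided that pelleted capsid tracks newly released virions. Leftover inoculum or nucleocapsids from broken cells could add a background that shrinks the apparent difference. If that background equalled a tenth of the control virion signal, a true ratio of 0.25 would read as about 0.32. However, three washes remove most free inoculum, and by 6 h Semliki Forest virus has produced abundant progeny with little lysis, so background is unlikely to hide a fourfold change.

Full induction might also supply more tetherin than cells naturally make. That would matter for a claim about the strength of endogenous restriction, but you are asking which step it affects in this line, and overexpression doesn't alter how those ratios are read. Parental cells given tetracycline will cover effects of the drug itself.

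You should therefore see pelleted capsid and plaque titre both fall to about 25% of the uninduced values, with lysate capsid unchanged. Release efficiency, taken as pellet over lysate capsid, will fall about fourfold. If you divide by pellet plus lysate instead, the fall will be slightly smaller, about 3.7-fold if controls release 10% of their capsid. Titre per unit of pelleted capsid will be essentially unchanged, because numerator and denominator drop together. That pattern indicates an effect on particle release, with normal infectivity of the particles that escape.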